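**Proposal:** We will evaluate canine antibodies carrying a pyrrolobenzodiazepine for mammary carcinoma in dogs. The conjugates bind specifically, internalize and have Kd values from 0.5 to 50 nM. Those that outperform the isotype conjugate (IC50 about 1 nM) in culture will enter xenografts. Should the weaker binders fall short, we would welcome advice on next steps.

**Review:** Your reference is itself active, and a response already under way can conceal an added one. In leaf pore cells, calcium in the bathing buffer provokes signals that obscure a hormone's effect. Here the isotype kills, probably by nonspecific uptake, where a 50 nM binder reaches only 2% occupancy. Useful targeting could be scored as absent.

Against a human target, a moderate binder can tie with isotype in culture and still win in vivo. I suspect this extends to canine tumors, but it needs testing. Advance the panel on binding and internalization. Compare it with isotype in xenografts at matched loading and equimolar doses, reduced in threefold steps, following clearance for at least three weeks and regrowth for six to seven.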